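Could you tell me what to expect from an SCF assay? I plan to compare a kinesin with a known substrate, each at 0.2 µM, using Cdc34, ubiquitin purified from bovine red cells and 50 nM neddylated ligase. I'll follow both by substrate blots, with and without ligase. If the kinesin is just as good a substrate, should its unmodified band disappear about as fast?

You are offering one ubiquitin preparation to two partners, so I looked at whether it differs from the natural molecule. Engineered additions can disturb some contacts and not others. His6 on ubiquitin, for instance, can make a good substrate look feeble while the reference performs normally.

That requires an addition to be present. Ubiquitin from bovine red cells is the native protein, so there is no tag on it for either substrate to respond to.

So yes, equally good substrates should disappear at similar rates under these conditions. Run it as planned, keep the bands unsaturated, and compare the initial ligase-dependent loss of each as a fraction of its starting signal.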